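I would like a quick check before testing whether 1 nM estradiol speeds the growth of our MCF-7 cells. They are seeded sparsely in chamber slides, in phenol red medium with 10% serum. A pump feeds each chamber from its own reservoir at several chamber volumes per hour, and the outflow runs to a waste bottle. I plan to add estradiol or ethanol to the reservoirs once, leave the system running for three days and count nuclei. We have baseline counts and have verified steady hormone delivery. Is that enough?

Yes, go ahead as planned. Dosing once can hide an estradiol response when breast cancer cells sit for days in the same medium, because their secreted factors accumulate and blunt it. Static cultures therefore benefit from complete daily replacement.

Your outflow goes to waste, so fresh medium continually displaces the old and that buildup cannot occur. Manual changes would add nothing useful. Match the ethanol concentration and flow rate between groups, count while the cells are subconfluent, and divide the treated count by the vehicle count across independent runs.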